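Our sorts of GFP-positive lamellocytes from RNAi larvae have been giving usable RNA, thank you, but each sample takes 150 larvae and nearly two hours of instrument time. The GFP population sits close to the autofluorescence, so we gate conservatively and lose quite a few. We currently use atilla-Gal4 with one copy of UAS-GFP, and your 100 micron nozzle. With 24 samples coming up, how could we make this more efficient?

I would make the cells brighter, since the dim signal is what costs you yield. Replace the reporter with a strong one such as 10XUAS-IVS-myr::GFP or 20XUAS-6XGFP, ideally in the driver stock so that every cross inherits it. Alternatively, MSNF9mo-mCherry marks lamellocytes independently of Gal4, in a channel with less autofluorescence. Either takes a few generations to build, so check that knockdown holds and use the same reporter for all 24 samples.

If you can change driver for the whole series, try Tep4-Gal4 (Bloomington 76750), which is stronger in lamellocytes than atilla-Gal4. It is also active in progenitors, so RNAi starts earlier and GFP alone could let prohemocytes into your sort. Compare both drivers with the same reporter, and check lamellocyte numbers and Atilla staining of the sorted cells before switching.

If the crosses cannot wait, change the gating. Plot GFP against a neighbouring channel off the 488 nm laser, such as 585/42. Autofluorescence falls along the diagonal and true GFP sits off it, so a polygon gate recovers dim cells. Set it using GFP-negative larvae treated the same way, and add DAPI to exclude dead cells.

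To cut instrument time, bleed into a smaller volume, around 300 microlitres of cold medium in low-binding tubes, because dilute samples spend most of the run passing buffer. Keep the 100 micron nozzle and a modest flow rate, as lamellocytes are large and fragile.

You may also need fewer cells. A few thousand sorted straight into lysis buffer are usually enough for qPCR or a low-input library kit.

Try one pilot with 50 larvae and check purity under a microscope. Then run the samples in batches of four to six, each including a control.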